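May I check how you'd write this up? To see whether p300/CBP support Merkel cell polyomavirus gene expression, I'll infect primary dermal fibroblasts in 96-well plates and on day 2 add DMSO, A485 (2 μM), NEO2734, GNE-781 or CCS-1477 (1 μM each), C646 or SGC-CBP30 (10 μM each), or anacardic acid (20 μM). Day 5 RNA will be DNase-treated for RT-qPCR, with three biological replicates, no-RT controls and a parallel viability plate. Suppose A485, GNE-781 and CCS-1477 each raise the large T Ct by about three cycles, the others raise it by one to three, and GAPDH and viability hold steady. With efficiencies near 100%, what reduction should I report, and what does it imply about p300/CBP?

At nearly 100% efficiency, each cycle represents a twofold difference. With GAPDH unchanged, a three-cycle delay gives a relative expression of 2^-3, or 0.125, while one to three cycles corresponds to a 50–88% reduction.

Off-target activity deserves consideration because C646 and anacardic acid are promiscuous, and NEO2734 also inhibits BET proteins. However, A485 selectively targets the p300/CBP acetyltransferase domain, whereas the chemically distinct GNE-781 and CCS-1477 target the bromodomain. An off-target explanation would require all three to produce similar suppression through unintended routes, which is unlikely at these concentrations. Steady GAPDH and viability also argue against general toxicity or transcriptional collapse.

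Three days of treatment does allow indirect effects, including fewer viral templates as large T falls. That limits claims about direct promoter action without undermining the dependence itself.

The write-up can state that A485, GNE-781 and CCS-1477 each reduced large T mRNA about eightfold, or roughly 88%, relative to DMSO, and that the other compounds reduced it two- to eightfold. This supports the conclusion that p300/CBP acetyltransferase and bromodomain functions promote viral early gene expression in these fibroblasts, without distinguishing p300 from CBP.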